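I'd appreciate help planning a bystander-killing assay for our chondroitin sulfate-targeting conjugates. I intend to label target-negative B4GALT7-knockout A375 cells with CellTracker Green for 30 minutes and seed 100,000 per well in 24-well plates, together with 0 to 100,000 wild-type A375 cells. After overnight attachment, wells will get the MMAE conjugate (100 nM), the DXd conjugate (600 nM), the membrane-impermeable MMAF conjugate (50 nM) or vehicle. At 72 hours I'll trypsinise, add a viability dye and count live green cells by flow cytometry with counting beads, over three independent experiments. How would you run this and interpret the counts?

Run all four treatments at every wild-type dose, including zero. Wash out free CellTracker before mixing, leave the medium unchanged after dosing so released payload stays in the well, and pool floating cells with the trypsinised ones. Set the green gate on labelled and unlabelled cells cultured for the same time, since the dye dilutes with division.

Could wild-type cells simply outgrow the knockouts and mimic killing? The fuller wells will probably reach confluence, so green counts may fall as wild-type numbers rise. However, the vehicle wells at each ratio experience that competition too, and beads give you absolute counts that do not depend on the green fraction. The conjugates also kill the competitors, which frees space and would, if anything, slightly understate bystander killing. Competition therefore won't create a false positive against matched vehicle wells.

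Express live green counts as a percentage of vehicle at the same ratio, within each experiment. The knockout-only wells show any target-independent toxicity at each conjugate's dose. MMAF shows what happens when neighbours die without releasing a permeable payload.

Your design will work as planned. Expect knockout survival to fall with increasing wild-type numbers for MMAE and DXd, while staying near or somewhat above vehicle for MMAF. That decline, beyond any loss in knockout-only wells, is bystander killing.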